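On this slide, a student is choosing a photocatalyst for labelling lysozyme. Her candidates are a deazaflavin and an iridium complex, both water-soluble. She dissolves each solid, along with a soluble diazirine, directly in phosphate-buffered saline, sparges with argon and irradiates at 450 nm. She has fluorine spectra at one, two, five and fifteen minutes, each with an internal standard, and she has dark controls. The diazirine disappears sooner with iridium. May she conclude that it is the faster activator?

Curves like these arise as the excited catalyst passes energy to the diazirine, which loses nitrogen, so that its fluorine signal shrinks. How fast it shrinks depends both on how well the catalyst works and on how long it survives.

Now, survival can make a comparison unfair. When people use a lot of DMSO to dissolve a hydrophobic competitor, illuminated deazaflavin oxidises that solvent to dimethyl sulfone and wears out early. You would then have to retest it in buffer. But look at how she made her samples. The solids went straight into saline, so there is no DMSO to oxidise, and both catalysts are dissolved in the medium she means to use.

So we read her data in the ordinary way. Divide the diazirine integral by the standard to get R, do likewise for the dark control to get R₀, and plot 100 × (1 − R/R₀) against time. Compare the early points. Yes, iridium is faster under these conditions, and she can move on to labelling her lysozyme in aerated buffer.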